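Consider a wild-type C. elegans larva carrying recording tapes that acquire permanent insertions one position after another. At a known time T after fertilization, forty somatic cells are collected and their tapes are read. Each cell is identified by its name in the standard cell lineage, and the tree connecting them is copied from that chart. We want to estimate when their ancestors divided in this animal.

The usual approach fixes the tree and fits dates with an editing model, and its flaw is that wrong groupings cannot be corrected. To see whether that matters, start from the edits.

A tape editing at rate λ gains k insertions in time t with probability exp(−λt)(λt)^k/k!, with the upper tail assigned to a full tape. Multiply by the probabilities of the particular insertions. Multiplying across branches and tapes, and summing over ancestral states, gives the likelihood L(topology, times, rates).

Irreversibility restricts each ancestor to the leading edits shared by its descendants. A cell misplaced by clustering shortens that shared stretch, plausibly dragging divisions earlier. Uncertain topologies should therefore be inferred along with the times.

Here the topology comes from the worm's invariant lineage, independently of the tapes. The sum over topologies has just one term:

p(times, rates | data) ∝ L(known topology, times, rates) × prior.

That is ordinary fixed-tree dating. Fix the origin at T, sample times and editing parameters, and report each division's interval, noting the assumption of steady editing.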